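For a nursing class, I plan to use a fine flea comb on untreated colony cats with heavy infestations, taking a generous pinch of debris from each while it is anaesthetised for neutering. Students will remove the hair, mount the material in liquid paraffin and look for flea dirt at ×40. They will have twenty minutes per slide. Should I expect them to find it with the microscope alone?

Best answer. People often fear that cats groom away too much to leave a usable sample, but you will have a generous pinch from each. Your exercise does involve picking out small particles from a jumble, which can fail when there are only one or two, probably because they are easily passed by. That is why microscopy falls behind wet paper on lightly contaminated dogs.

The disadvantage depends on scarcity, though, and heavily infested cats supply dirt in abundance. Overlooking one piece leaves many more to see. At that level either method usually suffices, and they perform similarly on cat combings.

So yes, expect positive slides, and run the class as planned with no added test. Have the students lower the condenser, use moderate light and work across the coverslip in rows, looking for dark red commas and rounded particles.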